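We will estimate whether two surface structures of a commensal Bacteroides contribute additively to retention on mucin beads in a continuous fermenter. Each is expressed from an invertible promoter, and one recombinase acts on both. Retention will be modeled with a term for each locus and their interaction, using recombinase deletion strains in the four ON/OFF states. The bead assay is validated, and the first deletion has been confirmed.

Estimating the interaction requires all four states, yet direct deletions are likely to repeat the culture's predominant one and leave groups empty. We will therefore derive every group from the confirmed mutant by transiently expressing its missing recombinase from a replicating plasmid, which can relieve the bias against rare states.

Because that effect is known from one system only, PCR must first show both promoters well mixed. We will then passage without antibiotic and genotype cured colonies. Retention assays will start once each state has several independent, stable, plasmid-free isolates.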